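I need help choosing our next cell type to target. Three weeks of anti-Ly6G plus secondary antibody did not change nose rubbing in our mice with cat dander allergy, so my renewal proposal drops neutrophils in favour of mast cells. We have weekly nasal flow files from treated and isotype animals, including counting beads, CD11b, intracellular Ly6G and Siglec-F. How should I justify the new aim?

Dropping neutrophils now could dismiss cells you never removed. Prolonged treatment can suppress nasal Siglec-F+ neutrophils while leaving many Siglec-F− ones, and totals hide that difference. Findings vary across labs, so check your files first.

Divide CD11b+ intracellular-Ly6G+ cells by Siglec-F. For both subsets, every week, estimate depletion as 100 × (1 − average treated count / average concurrent isotype count), with confidence intervals. If both stayed low, your case for changing direction strengthens. If either persisted, unchanged rubbing cannot exclude its involvement, and it belongs in the proposal.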